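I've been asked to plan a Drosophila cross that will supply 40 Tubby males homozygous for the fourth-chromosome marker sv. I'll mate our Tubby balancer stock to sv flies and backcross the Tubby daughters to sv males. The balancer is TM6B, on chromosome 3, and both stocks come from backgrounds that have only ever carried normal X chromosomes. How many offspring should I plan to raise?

Offspring classes follow simple multiplication when the chromosomes assort independently and each class survives. I know of a Tubby balancer that breaks this rule. FM7-A, Tb¹ can have its essential X tip on an unmarked fourth, so its males die when both fourths are replaced by marked ones. That unmarked chromosome can also linger in descendants after outcrossing.

My Tubby marker, though, is on a third-chromosome balancer, and neither background has ever carried an X balancer. Every son will get a complete X from his mother, whichever fourth he receives. Making sv homozygous cannot take his X tip away, so I have no reason to run a translocation test or add a duplication.

I can use the ordinary calculation. Half the backcross offspring should be male, half of those Tubby, and half of those homozygous for sv, giving one in eight. Forty such males require about 320 offspring on average. I'll raise about 500 to cover chance and routine losses, and set up the crosses as planned.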